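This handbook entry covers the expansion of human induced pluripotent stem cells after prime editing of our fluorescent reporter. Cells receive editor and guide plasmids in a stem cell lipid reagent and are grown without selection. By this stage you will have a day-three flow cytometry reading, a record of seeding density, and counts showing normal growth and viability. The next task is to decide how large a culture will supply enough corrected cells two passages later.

Plan the culture directly from the day-three percentage. That reading tends to overstate lasting yield in HEK293 cells treated with PEI, probably because delivery injures the cells it edits. This protocol uses a stem cell lipid reagent, with which pluripotent cells are not expected to show that decline.

1. Divide the number of corrected cells required by the positive fraction, because the edit passes to daughter cells. Two million at 10% calls for twenty million in total, plus your normal handling allowance.

2. Use the reading from the culture you are expanding. Seeding density strongly affects editing in these cells, so another plate's value may not apply.

3. Passage on the usual schedule and keep the current delivery method. Healthy cultures with adequate editing give you no reason to integrate the editor.

4. Read a spare aliquot at each split. Evidence for stability is limited, and this confirms it cheaply in your line.

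5. Record the final value as the reporter-positive fraction. Silencing can hide some corrected cells, so sequence the target if you need the frequency of the edit itself.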